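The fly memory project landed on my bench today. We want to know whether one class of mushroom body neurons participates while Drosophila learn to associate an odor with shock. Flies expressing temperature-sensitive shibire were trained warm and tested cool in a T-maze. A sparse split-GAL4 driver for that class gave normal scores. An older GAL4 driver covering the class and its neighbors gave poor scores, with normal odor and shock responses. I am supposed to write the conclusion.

Keep the older driver and remove only the candidate class from its pattern. I can do that with GAL80 expressed in those cells, checking with a reporter that the neighbors remain labeled. Then I'll train warm again, beside flies lacking GAL80. Recovered memory would implicate the spared class within a larger circuit. The sparse driver's normal scores cannot exclude it, because neighbors might compensate or the block might be weak. I'm borrowing this reasoning from limited work in worms, so my conclusion waits on the fly result.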